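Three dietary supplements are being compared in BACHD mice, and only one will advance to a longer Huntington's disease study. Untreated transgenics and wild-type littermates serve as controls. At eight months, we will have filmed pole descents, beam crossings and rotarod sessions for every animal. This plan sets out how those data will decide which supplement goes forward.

Supplements will be ranked by how far they move performance toward wild-type values. Ranking by shortest time could select the one that worsens control, because impaired mice may already be the quickest. BACHD mice can finish early at 2 to 12 months, and N171-82Q mice when young, although both perform poorly on the rotarod.

Not every laboratory sees this. Before unblinding the supplement groups, we will therefore compare our two control groups, two-sided, to establish the direction for each task at eight months.

For each measure with a clear genotype gap, we will calculate the following from group means within each sex:

Fraction rescued = (treated − untreated)/(wild-type − untreated).

Zero means no benefit and one means full rescue, even where that requires slower movement.

Beam slips will determine the ranking, supported by rotarod performance. Completion times will be secondary and shown with slides and falls. A supplement that speeds mice up while adding errors will not advance, and slowing without fewer errors will earn no credit, since it could reflect lethargy.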